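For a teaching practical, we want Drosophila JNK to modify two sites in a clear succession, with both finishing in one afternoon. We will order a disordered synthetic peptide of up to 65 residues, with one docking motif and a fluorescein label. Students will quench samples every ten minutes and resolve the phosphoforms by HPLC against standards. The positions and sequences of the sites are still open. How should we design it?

You are trying to schedule reactions on a chain that is held at one point, which invites spacing the targets out like stops along a route. But a mobile chain needn't present them in that order. If both are easily reached, their intrinsic reactivity can dominate. A design based on spacing alone could give your students two overlapping curves.

That is what to expect from JNK1 on c-JUN, where distance makes little difference from about 13 to 43 residues after the motif. Serine outruns threonine, flanks can strengthen or overturn that preference, and sites before the motif may never finish. Not every lab finds the same, and for the fly enzyme this is only a starting guess. With ERK2 and Elk-1, for example, position does govern rates.

Begin with the motif near the N-terminus, a serine 20 residues downstream and a threonine at 35. Give each a following proline and the same flanks. Before the class, test it alongside three variants, one with the site segments swapped, one with the motif five residues closer, and one with only the acceptors exchanged. With matching flanks, the two swaps are the same peptide, so one order covers both. If sequence rules, the serine should lead wherever it sits.

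Fit each site's occupancy to 1 − exp(−kt). A tenfold rate ratio would leave the late site about 21% full when the early one reaches 90%, but you must measure yours. Finally, adjust the enzyme concentration so that 3/k for the slower site fits within the session.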